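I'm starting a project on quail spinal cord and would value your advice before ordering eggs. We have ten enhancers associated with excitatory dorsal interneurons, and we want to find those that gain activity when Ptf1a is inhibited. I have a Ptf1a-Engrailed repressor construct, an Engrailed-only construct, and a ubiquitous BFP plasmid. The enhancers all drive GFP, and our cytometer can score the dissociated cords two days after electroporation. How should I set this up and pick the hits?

Build the experiment around an enhancer that should have nothing to do with Ptf1a. A repressor fusion can increase even unrelated reporters by something like two to four times relative to the repressor alone, so testing each candidate only against Engrailed can produce misleading hits.

1. Choose at least one reference enhancer from an unrelated spinal cell type, preferably several. A motor neuron enhancer might serve, provided Ptf1a specifically controls neither it nor those cells. Use your candidates' backbone, and confirm countable signal at harvest.

2. Include an enhancerless reporter for leakiness. It cannot replace the reference, since it may remain almost blank despite a broad rise. Also include reporters known to be induced and repressed by the blockade.

3. Electroporate every reporter with the fusion and, separately, with Engrailed alone, always adding BFP. Collect about four biological replicates per condition in each of two independent experiments.

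4. Score the percentage of BFP-positive cells expressing GFP. Each reporter's F is its mean with the fusion divided by its mean with Engrailed alone.

5. Compute S = F(candidate) / F(reference). A hit must rise significantly and have S clearly above 1 in both experiments. To formalize this, fit a reporter-by-effector interaction to log percentages and require the multiplicity-adjusted interval for S to lie above 1. Anything resembling the reference is indistinguishable from background, however small its p-value.

6. Verify that the known reporters move in opposite directions. Examine the raw percentages, as high baselines cap F and tiny ones destabilize it.

7. Check where hits are active using a second-color reporter for excitatory interneurons. Overlap alone does not establish specific induction.

There is little evidence on how much this background varies between tissues and fusions, so rely on your quail measurements. Modest real responses may be hidden within it, and clearing it does not prove direct regulation.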